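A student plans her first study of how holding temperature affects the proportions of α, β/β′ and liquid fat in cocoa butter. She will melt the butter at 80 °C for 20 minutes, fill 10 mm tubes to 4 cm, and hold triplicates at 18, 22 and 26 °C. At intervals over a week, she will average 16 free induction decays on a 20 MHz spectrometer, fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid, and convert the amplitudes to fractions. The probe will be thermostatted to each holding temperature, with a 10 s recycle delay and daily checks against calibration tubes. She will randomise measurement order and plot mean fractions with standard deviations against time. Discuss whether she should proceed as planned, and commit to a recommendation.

The spectrometer senses how quickly proton signals dephase, which depends on how close the protons are and how freely they move. Liquid decays slowly and solid quickly, so that split is secure. Assigning the solid to polymorphs is more indirect, because we are inferring crystal packing from small differences in decay shape.

The preparation looks sound. Twenty minutes at 80 °C should erase crystal memory, and the thermostatted probe avoids melting during measurement. Ordered crystals recover magnetisation slowly, but a 10 s delay should keep saturation modest. Daily calibration covers drift, and combining β with β′ avoids asking too much of the fit. Slow nucleation at 26 °C would simply be a result.

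Now suppose a tube contains no α at all. Would the Gaussian amplitude fall to zero? It need not. Cocoa butter is a mixture rich in oleic chains, and disordered chain segments or crystal surfaces can give a smooth, fast decay even within β′ or β material. The Gaussian can also absorb any mismatch between the damped sinc and the true crystal signal, especially with the earliest microseconds lost to dead time. We could then report a persistent α fraction that varies convincingly with temperature but really reflects mobility or fitting error. Triplicates would agree, and ordinary calibration tubes would not reveal it. Since α melts in roughly the low twenties, any lasting α at 26 °C would be particularly suspicious.

She should proceed with one precaution, which is to validate the assignment before the main run. We would fit well-tempered cocoa butter, confirmed free of α by X-ray diffraction, at all three temperatures, with freshly quenched butter as an α-rich comparison. If the α-free material yields appreciable Gaussian amplitude, she should report total solid and liquid and leave polymorph identification to diffraction. I am fairly confident that false α is a real risk, though unsure of its size.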